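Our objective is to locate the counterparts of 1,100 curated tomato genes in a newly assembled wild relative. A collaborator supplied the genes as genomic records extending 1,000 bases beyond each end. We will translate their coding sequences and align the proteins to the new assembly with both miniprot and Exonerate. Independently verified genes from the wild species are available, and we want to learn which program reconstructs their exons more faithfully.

One export will serve both programs. Flanks must be tuned program by program when ab initio finders learn their intergenic models from them, since length can then shift accuracy substantially. These aligners receive only proteins, which are identical whatever DNA surrounded the original genes.

We will therefore use the records as delivered and align the same proteins with each tool. Within the coding spans of the verified counterparts, we will count exons that match at both ends and report them as fractions of the reference exons and of the predicted exons.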